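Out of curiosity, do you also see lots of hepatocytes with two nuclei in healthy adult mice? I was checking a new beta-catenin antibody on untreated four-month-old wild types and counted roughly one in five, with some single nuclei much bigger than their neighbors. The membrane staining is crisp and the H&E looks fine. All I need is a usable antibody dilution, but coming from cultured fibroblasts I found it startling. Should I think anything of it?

That's completely normal, and one in five is an ordinary count for sections of adult mouse liver. Hepatocytes start becoming polyploid around weaning, largely by going through mitosis without completing cytokinesis, which leaves two nuclei in one cell. Later divisions produce cells with single tetraploid or octoploid nuclei, and those are the big ones you noticed. By four months most mouse hepatocytes are polyploid, so they do look odd beside fibroblasts. A thin section actually undercounts binucleate cells, since the second nucleus often lies outside the plane.

With a clean H&E, there's nothing to follow up. Crisp membrane staining is also just what beta-catenin should give in healthy liver. Don't worry if you see little nuclear signal, even around central veins, because it's hard to detect there despite active Wnt signaling.

Your current dilution sounds usable already. If you want to save antibody, try two or three further twofold dilutions on adjacent sections at the same imaging settings, and keep the most dilute one that still outlines the cells evenly. Include a slide without primary, especially if it's a mouse antibody, since anti-mouse secondaries pick up endogenous IgG in the sinusoids.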